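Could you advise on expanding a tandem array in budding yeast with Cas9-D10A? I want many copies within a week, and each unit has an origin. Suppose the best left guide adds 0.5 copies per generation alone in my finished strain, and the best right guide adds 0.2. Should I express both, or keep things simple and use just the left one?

Taking the best of everything can overshoot, since many processes yield less when driven too hard. With arrays, two strong nicks can give less than their sum or even stall expansion, perhaps because frequent breaks at both ends frustrate repair.

For that concern to apply, however, both nicks must be strong. Your right guide leads its own flank but has only two-fifths of the left guide's rate. Those figures also refer to the finished strain, so position is already accounted for. Your top choices happen to form a strong and moderate pair, the arrangement that tends to beat the sum of its parts.

Express both, then. There is no reason to weaken either. Induce your cultures, follow copy number by qPCR, and isolate clones when they reach the dosage you need.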